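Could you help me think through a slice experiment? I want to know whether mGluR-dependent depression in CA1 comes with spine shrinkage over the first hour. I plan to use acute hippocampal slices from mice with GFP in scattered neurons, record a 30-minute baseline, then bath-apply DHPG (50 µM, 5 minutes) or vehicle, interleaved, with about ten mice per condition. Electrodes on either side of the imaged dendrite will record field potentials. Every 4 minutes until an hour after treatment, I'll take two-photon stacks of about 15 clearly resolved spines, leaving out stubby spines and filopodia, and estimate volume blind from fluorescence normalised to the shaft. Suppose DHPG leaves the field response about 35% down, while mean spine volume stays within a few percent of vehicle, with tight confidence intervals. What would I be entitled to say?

Let's follow one spine through the experiment. It sits through a stable baseline, then DHPG arrives and activates its group I mGluRs for a few minutes. That is a standard induction dose, and the cell should tolerate it well. Transmission dips, partly recovers during washout, and settles at a depressed level. If we still have 35% depression at an hour, we are imaging while the state we care about is present.

Could our spines have missed the treatment that weakened the recorded synapses? With local electrical induction, that would be a serious worry, because only a small fraction of inputs are stimulated. Here the drug reaches essentially every spine, and our electrodes bracket the dendrite. Suppose, roughly, that only a third of synapses respond and each shrinks by 30%. We would still see a mean loss of about 10%, which tight intervals would reveal. Across about 150 spines per condition, consistently missing the responders is unlikely. They would have to be concentrated among the stubby or unresolved spines, which limits the scope of our claim but is an unlikely explanation for the whole depression.

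Could normalization hide a change? The shaft signal would have to fall almost in step with the spine signal. Bleaching or GFP dilution affects both, which is exactly what the ratio corrects, while real spine shrinkage would still show. We can confirm that shaft brightness and width stay steady in the same stacks.

So we can say that DHPG produced substantial depression without appreciable mean shrinkage of clearly resolved spines during the first hour, quoting the confidence limit as the largest shrinkage compatible with the data. That makes biological sense, since receptor removal or reduced release needn't change spine volume. We should leave open later remodelling, the excluded protrusions, and whether any particular imaged spine was weakened.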